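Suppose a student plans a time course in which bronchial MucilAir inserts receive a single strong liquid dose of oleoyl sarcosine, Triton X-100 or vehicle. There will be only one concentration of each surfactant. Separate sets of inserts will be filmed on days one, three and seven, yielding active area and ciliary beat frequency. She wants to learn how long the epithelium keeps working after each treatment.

Question 1. Would a large active area or a fast beat on day one show that the epithelium still works?

Answer. No. Oleoyl sarcosine can leave much of the image active after most viability has gone, with the area collapsing within a week. Triton X-100 raises frequency at a dose that kills nearly everything. From video alone, she could date the injury days too late.

Question 2. What must she add to the design?

Answer. She needs an independent measure of survival for each filmed insert at each time point. She should sample medium for lactate dehydrogenase, film, wash, read transepithelial resistance, run resazurin and fix for histology. She then plots both video readouts against viability, expressed relative to that day's vehicle controls.

Question 3. How should she handle an insert with little viability but plenty of motion?

Answer. She should count it as damaged by that day and watch its footage. Beating by attached cilia is reported as survival within damaged tissue, with extra fields filmed where possible. Motion from debris, drift or floating cells means removing those readings from the time course.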